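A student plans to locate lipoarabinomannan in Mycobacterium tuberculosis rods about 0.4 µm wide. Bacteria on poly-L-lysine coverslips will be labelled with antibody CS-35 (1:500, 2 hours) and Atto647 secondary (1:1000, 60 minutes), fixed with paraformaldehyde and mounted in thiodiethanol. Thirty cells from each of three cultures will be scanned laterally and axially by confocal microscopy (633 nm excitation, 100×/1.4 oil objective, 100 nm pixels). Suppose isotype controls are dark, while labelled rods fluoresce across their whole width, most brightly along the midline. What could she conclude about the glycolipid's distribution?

Let's draw the rod end-on as a circle 400 nm across, with label only on its rim. Over it we draw the confocal blur, roughly 250 to 300 nm wide and 600 to 800 nm deep. The top and bottom surfaces both contribute to the centre, and the two sides spread inward. Ideal optics might leave a shallow central dip, but slightly broader blur gives a filled rod, brightest along its midline. With only four pixels across the cell, and worse resolution axially, we cannot reliably tell a shell from a filled cylinder.

Now let's ask where the antibodies could go. Both are applied before fixation, without permeabilisation, and neither should cross an intact mycobacterial envelope. We therefore expect surface labelling however much lipoarabinomannan lies deeper. The dye could stick to the waxy surface, and poly-L-lysine could bind antibody, but dark isotype controls argue against both. Poly-L-lysine can also stress membranes, though it is unlikely to open this wall to antibodies. Washes may remove loose capsule, and the secondary may gather unfixed antigen into patches, but neither would fill the cytoplasm.

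Could the label move afterwards? Paraformaldehyde crosslinks proteins and anchors glycolipids poorly, while thiodiethanol, besides matching refractive index, is an organic solvent that could disturb envelope lipids. To create real interior fluorescence, however, it would have to move much of the crosslinked antibody, or its dye, through the wall. That seems less likely than blur, and comparison with an aqueous mount would check it.

So we can conclude that antibody-accessible lipoarabinomannan is present along the rods, most likely at their surface. The bright midline does not show that it is cytoplasmic or spread throughout the cell. To resolve a shell, she should use STED or localisation microscopy in aqueous medium, and to look for buried pools, immunogold labelling of cryosections.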